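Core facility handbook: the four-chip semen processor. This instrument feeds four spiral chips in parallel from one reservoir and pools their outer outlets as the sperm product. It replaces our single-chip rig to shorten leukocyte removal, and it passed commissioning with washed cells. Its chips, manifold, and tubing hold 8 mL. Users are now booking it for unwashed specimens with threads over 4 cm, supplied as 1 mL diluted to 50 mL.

Ordinarily you would recirculate until the reservoir runs low, but here that can end the run before much purification occurs. Viscous semen can push leukocyte-sized particles outward while sperm focus normally. The first one or two passes mostly condition the sample, seemingly by eliminating gel-like material.

1. Budget for four passes using final volume ≈ starting volume ÷ 16. Each pass halves the liquid, so 50 mL drops below our 8 mL dead volume during pass three, just when separation should be working.
2. Prepare 3 mL of semen in 150 mL total, leaving about 9 mL. With less specimen, use the single-chip rig to preserve the later passes.
3. Maintain the commissioned flow per chip. Recycle only the outer output so that rejected material leaves the loop.
4. Qualify the run with fluorescent 10-µm beads. Count beads and sperm each cycle, and multiply the successive bead retention fractions, because they vary.
5. Release the product once beads refocus inward and purity is acceptable. Persistent displacement calls for further dilution or prewashing.

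Evidence across instruments is lacking, so validate with actual leukocytes.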